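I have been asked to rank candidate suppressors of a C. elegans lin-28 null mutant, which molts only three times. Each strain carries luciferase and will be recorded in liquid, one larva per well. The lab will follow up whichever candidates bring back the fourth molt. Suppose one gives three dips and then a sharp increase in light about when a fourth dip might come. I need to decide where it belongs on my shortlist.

The usual approach is to count dips and call three "no suppression," but that could discard a strain that attempts a fourth molt and fails to shed. In lin-28; lin-46 double nulls in liquid, a rise replacing the fourth dip accompanies defective shedding of the pharyngeal cuticle. That link isn't established for my candidates, so I'll enter "suspected defective molt" and look. Vulval bursting brightens a well too, and timing alone cannot distinguish the two, especially in a background that may stop at three molts.

I'll end the run after the rise and retrieve the worms from their wells, keeping track of whose trace is whose. My comparison will be same-genotype animals that dipped normally on that plate, or wild type if none did. Using differential interference contrast, I'll score heads for cuticle stuck at the mouth or a torn pharynx, and vulvas for rupture.

If shedding has failed, the score is three completed molts and a defective fourth. That candidate then goes on my shortlist as a partial suppressor.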